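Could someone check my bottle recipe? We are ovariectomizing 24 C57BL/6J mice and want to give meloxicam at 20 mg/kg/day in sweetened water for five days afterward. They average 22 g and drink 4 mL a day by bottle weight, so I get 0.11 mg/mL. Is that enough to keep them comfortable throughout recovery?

**Best answer:** Your arithmetic is correct, but please don't use this regimen. Bottle weights establish only a daily total. Mice drink mostly at night, and their meloxicam half-life is about 2.3 hours. Without further intake, the fraction left is 0.5^(hours ÷ 2.3), or 16% after six hours and 3% after twelve. Expect afternoon levels below the estimated therapeutic range. That range comes from dogs and cats, so daytime pain is plausible but unproven.

Five days at this dose can also inflame the stomach and intestine. Females are especially vulnerable to serious illness, including marked weight loss and sometimes peritonitis. A stronger solution risks more injury, and sweetener won't close the gap.

Ask your veterinarian about changing the drug or route. Carprofen has better evidence of stable levels in water, though you must confirm that it controls ovariectomy pain. Cover surgery and early recovery separately. One 5 mg/kg subcutaneous meloxicam injection provides roughly six hours of estimated coverage, so daily injections would leave gaps too, while frequent ones risk toxicity.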